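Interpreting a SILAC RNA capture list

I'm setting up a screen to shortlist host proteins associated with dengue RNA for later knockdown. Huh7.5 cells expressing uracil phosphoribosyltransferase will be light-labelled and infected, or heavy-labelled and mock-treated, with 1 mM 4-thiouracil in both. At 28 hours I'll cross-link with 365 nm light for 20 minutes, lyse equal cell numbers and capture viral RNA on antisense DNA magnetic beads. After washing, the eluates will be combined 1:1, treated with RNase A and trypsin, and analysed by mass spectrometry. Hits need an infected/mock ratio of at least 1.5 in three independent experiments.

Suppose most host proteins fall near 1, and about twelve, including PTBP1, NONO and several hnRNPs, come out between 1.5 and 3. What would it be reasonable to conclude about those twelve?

Those twelve are reasonable candidates for association with dengue RNA in infected cells, and a sensible shortlist for knockdown.

The mock sample contains no viral RNA, so it measures what sticks to the beads and probe anyway. Most proteins falling near 1 indicates comparable input and background, while enrichment in three independent experiments argues against noise. Modest ratios are unsurprising for abundant RNA-binding proteins, which also contribute some background.

Could infection simply have made these proteins more abundant, raising their nonspecific capture? Their levels would need to rise by roughly 50–200% within 28 hours. PTBP1, NONO and hnRNPs have large, fairly long-lived pools and are not typical infection-induced proteins, and Huh7.5 cells induce interferon poorly. That makes increased abundance an unlikely explanation, whereas cross-linking to plentiful, thiolated viral RNA readily accounts for a list rich in RNA binders.

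Take all twelve forward. The capture supports association, and the knockdowns will test which of them affect infection.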